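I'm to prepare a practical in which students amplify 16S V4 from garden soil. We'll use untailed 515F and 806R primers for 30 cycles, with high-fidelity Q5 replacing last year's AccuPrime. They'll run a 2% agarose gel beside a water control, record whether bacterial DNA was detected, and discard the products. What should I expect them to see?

This changes enzymes on mixed templates, where doing better on one error needn't mean doing better on another. Incomplete copies can prime on relatives and become chimeras, and Q5 can make several times as many as AccuPrime despite its fidelity. In a sequencing survey, some would escape filtering and pose as new taxa.

To mislead, however, a chimera must be read as a distinct sequence, and our only readout is a band. Hybrids join at corresponding positions, so they're about their parents' length, and they can't form without template to begin with. They may well appear, but won't change the answer.

I'll go ahead with Q5, expecting a band near 290 bp from soil and none there from water.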